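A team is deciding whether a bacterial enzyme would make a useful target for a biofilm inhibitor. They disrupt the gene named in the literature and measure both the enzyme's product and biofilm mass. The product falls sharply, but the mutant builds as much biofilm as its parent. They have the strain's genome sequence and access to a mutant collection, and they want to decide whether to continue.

**1. Does this result rule out the enzyme family?**

No. It shows that this copy supplies much of the product. A paralog, meaning a related copy, could supply very little and still control biofilm. An inhibitor blocking both could then work.

**2. What should the team do next?**

They should search the genome by protein similarity and list other families making the product. They should then measure product and biofilm separately in a mutant of each copy, matching passage history and phase variant. Mutants with normal product levels must stay in the panel. If no single mutant affects biofilm, they need a combined mutant.

**3. How can they identify the relevant copy?**

They should give every strain vehicle or an inhibitor verified against each purified isoform, at a dose that spares growth. They then fit biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further with treatment, while remaining above the assay's floor. Findings vary between laboratories, so they should confirm their own assignment by complementation.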